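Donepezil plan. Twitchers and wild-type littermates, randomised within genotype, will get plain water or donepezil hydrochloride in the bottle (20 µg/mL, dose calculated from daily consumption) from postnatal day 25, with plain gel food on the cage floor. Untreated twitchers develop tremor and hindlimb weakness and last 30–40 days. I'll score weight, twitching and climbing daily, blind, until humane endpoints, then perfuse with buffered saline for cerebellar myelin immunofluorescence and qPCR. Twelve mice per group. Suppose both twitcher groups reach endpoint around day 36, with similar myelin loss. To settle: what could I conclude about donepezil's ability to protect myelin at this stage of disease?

Consider the day of a treated twitcher. At day 25 it can probably still rear and hold its head at the spout. Over the next week its tremor worsens and its hindlimbs weaken, while on the floor sits gel that is mostly water and contains no drug. It can meet much of its fluid need there without standing up. Donepezil clears within hours in mice, so brain exposure will follow bottle drinking downwards with little delay.

Would that shortfall be large enough to matter? A 10 g mouse drinking 2 mL receives roughly 4 mg/kg daily, and losing a fifth of that would change little. Here, though, intake could plausibly fall by most of its value for much of an eleven-day treatment, just as demyelination advances. Bottle measurements may hide this, because drips rival a sick mouse's intake and any healthy cagemates will dominate consumption. The cerebellum you collect could come from an animal that has had little drug for days.

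Sampling at humane endpoint could also make myelin look alike by matching animals for severity. However, both groups reach it at about the same age, so that is unlikely to be concealing much here.

You could conclude that offering donepezil in the bottle from day 25 did not help, but not that donepezil cannot protect myelin at this stage. Underdosing is likely enough to leave that question open. I would give a weight-based daily dose by a route independent of drinking, such as measured oral dosing or subcutaneous injection, with matched vehicle controls, and keep the gel for welfare. Confirm brain drug levels in satellite twitchers at around days 28 and 34, at a fixed time after dosing. Similar myelin loss despite verified exposure would then count against protection at that dose and starting age.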